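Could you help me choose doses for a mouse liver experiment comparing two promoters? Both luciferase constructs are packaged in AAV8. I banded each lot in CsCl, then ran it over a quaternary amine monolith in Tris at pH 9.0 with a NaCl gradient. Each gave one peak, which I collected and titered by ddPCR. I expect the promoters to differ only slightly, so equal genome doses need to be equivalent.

Before setting doses, rerun both lots with 10 mM MgCl₂ in both gradient buffers; 2 mM is unverified for AAV8. Magnesium resolves a late peak that otherwise largely merges with the main one. It contains full capsids that survive CsCl banding and have an exposed VP1 N-terminus, with only slightly more deamidation. They appear less potent, so unequal shares could mimic a small promoter effect. Exclude that peak, neutralize promptly, and calculate doses from fresh titers. The potency evidence is thin, so also compare main and late fractions on cells at matched genome doses.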